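Staining at the end of differentiation is meant to certify that stem cells have become heart valve endothelium fit for use. Yet cultures that pass can drift toward a connective-tissue state within days, probably pushed by two of the factors used to make them.

A blot can be similarly reassuring. In fibroblasts with defective mitochondrial ribosomes, the subunit chosen to represent a respiratory enzyme can remain abundant, possibly because it is long-lived, while enzyme activity falls. The mechanisms differ, but neither marker covers everything that success requires.

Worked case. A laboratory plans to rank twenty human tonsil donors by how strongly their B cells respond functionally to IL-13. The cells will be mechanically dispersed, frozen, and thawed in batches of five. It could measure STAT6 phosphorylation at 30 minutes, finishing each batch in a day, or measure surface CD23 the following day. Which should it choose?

The first option certifies cells before their work is finished, and so cannot register later failure. Here pSTAT6 takes the place of the early stain or lone subunit, and gene induction that of stable identity or enzyme activity. Poor responders could be ranked too favourably.

In blood B cells, a truncated IL-13Rα1 that varies between donors sustains pSTAT6 while curbing later responses. For tonsil cells this is a suspicion, which comparing both readouts will test.

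The laboratory should choose CD23, first piloting several doses around 20 ng/mL at 24 and 48 hours to confirm measurable, unsaturated induction. It should rank on the percentage of live B cells expressing CD23, less that in untreated cells cultured equally long. With pSTAT6 retained as a secondary measurement, any overrated donors should appear as strong phosphorylation with little induction.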